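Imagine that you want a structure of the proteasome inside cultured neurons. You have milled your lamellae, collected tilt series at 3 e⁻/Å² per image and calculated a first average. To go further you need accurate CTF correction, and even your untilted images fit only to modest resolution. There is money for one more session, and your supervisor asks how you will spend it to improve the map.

Notice that even the untilted fits stop early. That should make you ask how thick the lamellae are. Tripling the dose would raise your confidence score, yet those fits would end in about the same place, because their reach follows local thickness. So measure thickness in your tomograms, plot it against fitted resolution at zero tilt to the lamella, and read off how thin you need to mill. Spend your effort there, starting below roughly 180 nm. This is a correlation, so check that your thinner lamellae actually fit further.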